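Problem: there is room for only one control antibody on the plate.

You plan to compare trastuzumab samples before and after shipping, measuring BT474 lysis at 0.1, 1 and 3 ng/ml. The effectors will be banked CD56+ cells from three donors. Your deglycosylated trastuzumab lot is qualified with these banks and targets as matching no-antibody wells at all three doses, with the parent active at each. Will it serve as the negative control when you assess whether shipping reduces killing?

Assessment: Yes, it will. The concern with primary CD56+ cells and HER2-rich targets arises at high doses, around 1 µg/ml, where a deglycosylated trastuzumab preparation can trigger appreciable killing. Treating that signal as background takes real activity away from the parent's result.

Your highest dose is 3 ng/ml. More importantly, this lot is already known to sit at baseline at each of your doses, with your own effectors and targets, while the parent kills. It meets the requirement for a negative control in this experiment.

Action: Follow the normal procedure.

1. Thaw cells from the three qualified banks and rest them as you did for qualification. An 18-hour rest is suitable for this assay.
2. Dilute the shipped sample, the unshipped sample and the deglycosylated lot to final concentrations of 0.1, 1 and 3 ng/ml.
3. Plate them in replicate with BT474 cells, keeping each donor's comparison on one plate. Retain the usual wells of effectors and targets without antibody, along with the wells your readout needs for calculating percent lysis.
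4. Add effectors and incubate under your established conditions, for example five per target for 2.5–3 hours.
5. Calculate percent lysis and subtract that donor's no-antibody value from each antibody condition. This removes natural killing.
6. Apply your routine run criteria. The unshipped antibody should kill, and the negative control should lie within replicate scatter of the baseline.
7. Compare shipped with unshipped material at each dose within each donor, then summarize the differences across donors.

A new lot or a higher dose range would need its own titration beside the parent, but this plan involves neither. There is no reason to spend scarce wells on F(ab')2 fragments or an extended dilution series. Give the available space to your deglycosylated lot and proceed.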